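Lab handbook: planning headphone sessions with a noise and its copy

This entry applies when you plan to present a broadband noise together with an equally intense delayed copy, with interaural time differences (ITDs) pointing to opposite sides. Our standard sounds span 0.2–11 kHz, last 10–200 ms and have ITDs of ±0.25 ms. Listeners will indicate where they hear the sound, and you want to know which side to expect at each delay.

1. Calculate level differences across the whole spectrum. For frequency f, delay D and ITD magnitude T, compare the lead-side gain, 2|cos(πf(D+T))|, with the lag-side gain, 2|cos(πf(D−T))|. This matters because one band can favor the lag by several decibels while people hear the lead. When D equals T, the bands agree, which likely explains why the lag is then reported.

2. For longer delays, sum the sounds at each ear and apply 64 gammatone filters spanning 0.2–1.5 kHz. This approximates the ear's separation of frequencies.

3. Extract Hilbert envelopes and phases, and divide interaural phase difference by 2πf. This tracks ITD from moment to moment. Do not stop here, because unweighted overlap values center near zero and conceal the bias.

4. Standardize every envelope derivative by its own overlap mean and standard deviation. The resulting z puts each band and ear on a common scale.

5. Compute 1/(1+exp(−z)) for each ear and multiply the pair. This favors rising envelopes, as listeners probably do, although adaptation or delayed inhibition could also produce their bias.

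6. Average weighted ITD histograms over bands and 100 tokens to smooth random variation. Use the overlap alone, or the entire sound to include onsets and offsets. Interpret shift and skew as direction only, since they do not give perceived angle.

7. Include independent noises and permit two-image reports. Subtracting these control responses from identical-noise responses estimates the overlap's contribution, provided contributions add. Expect a larger clearest-image difference at 200 ms than at 10–30 ms, though listener differences and the stronger pull of short sounds' onsets and offsets could account for it.

8. Check before substituting clicks or narrowband sounds, because local level differences may decide those.

9. For standard sounds, expect no overlap bias by about 16 ms. Enter the lag as your prediction at 0.25 ms, and mostly the lead at about 0.5–8 ms.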